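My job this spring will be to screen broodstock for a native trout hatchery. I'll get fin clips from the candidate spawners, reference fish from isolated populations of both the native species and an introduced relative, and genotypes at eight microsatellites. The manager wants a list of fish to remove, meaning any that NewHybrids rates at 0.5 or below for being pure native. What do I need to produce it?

I need to know how often this rule would condemn a pure fish, since small panels can produce hybrid calls in animals with no recent mixed ancestry. I'll simulate both pure species, F1s, F2s and backcrosses from the isolated references, and score them exactly like the spawners. Then I'll regroup the real fish and repeat their analysis. The calls stand if pure simulations are rarely flagged, simulated crosses are caught, and the broodstock rate remains well above the false rate across groupings. If any condition fails, I'll try a more demanding cutoff and hold the suspects apart while they and the references are typed at thousands of SNPs.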